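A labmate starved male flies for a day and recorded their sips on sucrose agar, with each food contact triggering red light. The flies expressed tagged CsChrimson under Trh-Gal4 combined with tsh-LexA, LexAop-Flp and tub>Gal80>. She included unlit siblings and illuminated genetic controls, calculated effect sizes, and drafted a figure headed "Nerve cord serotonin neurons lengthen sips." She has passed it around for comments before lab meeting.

Image the brains of this exact genotype first, staining for the tag and serotonin and counting lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells in several flies. This combination can label a few of each, and the SEL cells match sugar-responsive neurons in position. Their role is untested, and her controls cannot exclude it. Meanwhile, the heading should read "Activating nerve cord, SEL and PLP serotonin neurons together lengthens sips in starved males." She can credit the cord alone if longer sips persist after brain expression is verifiably removed.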